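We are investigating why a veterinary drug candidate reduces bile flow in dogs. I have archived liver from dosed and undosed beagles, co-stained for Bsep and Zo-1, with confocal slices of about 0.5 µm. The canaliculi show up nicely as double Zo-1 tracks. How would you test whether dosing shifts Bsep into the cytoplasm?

The natural first move is to measure Bsep between the tracks, but that tends to understate changes, probably because slices sample lumen and microvilli unpredictably. Measure on the tracks and drop the middle. On perpendicular profiles with evenly matched Zo-1 peaks, sum Bsep bilaterally over 0.5 µm centered on each peak (M), the neighboring outer 0.5 µm (N), and 1 µm of deeper cytoplasm (F). Internalization reduces M/(N + F). Treat each dog as one replicate, and since this is a rat method, first confirm that it detects known retrieval in canine tissue.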